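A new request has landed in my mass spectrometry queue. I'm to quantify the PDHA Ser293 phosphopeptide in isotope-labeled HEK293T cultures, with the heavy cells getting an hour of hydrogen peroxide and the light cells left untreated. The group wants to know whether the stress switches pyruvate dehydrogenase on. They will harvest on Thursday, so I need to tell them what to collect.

However precisely I count phosphopeptides, I could miss inhibition. Peroxide can suppress this enzyme by oxidizing DLAT cysteines even while the inhibitory phosphate disappears. Experience is mixed across labs, so we'll check these cultures.

Before heavy and light are combined, I need mitochondrial lysate from each to measure pyruvate-dependent NADH formation, using 0.2 mM GNE-140 against lactate dehydrogenase. If activity moves opposite to the phosphopeptide, my ratio gives the direction. If activity drops without the phosphopeptide rising, I'll report the rates and request a DLAT oxidation test.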